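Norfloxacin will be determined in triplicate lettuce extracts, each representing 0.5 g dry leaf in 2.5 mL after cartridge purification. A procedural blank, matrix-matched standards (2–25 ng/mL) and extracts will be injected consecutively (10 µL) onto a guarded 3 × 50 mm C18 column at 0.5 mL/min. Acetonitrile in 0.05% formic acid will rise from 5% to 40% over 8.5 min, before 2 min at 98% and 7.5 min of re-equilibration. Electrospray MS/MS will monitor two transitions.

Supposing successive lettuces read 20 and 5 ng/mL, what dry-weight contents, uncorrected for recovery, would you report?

Both readings lie within the 2–25 ng/mL calibration range, and the matrix-matched standards allow for the effect of lettuce on ionisation. The procedural blank checks for contamination during preparation, while the second transition supports the identity of the peak.

Since the lower sample follows the higher one, it is worth asking how much norfloxacin could carry over. Fluoroquinolones can cling to metal surfaces and residual silanols, but these samples differ only fourfold. Carryover on a working instrument is usually well below 1%, and even a full 1% of 20 ng/mL would add just 0.2 ng/mL, or 4% of the lower reading. Inflating that reading by a fifth would take roughly 5% carryover. That is unlikely with only 0.2 ng injected and an acidic gradient followed by a strong wash and several column volumes of re-equilibration. It would also tend to show up as a high first replicate in the second lettuce. Carryover gives no reason to adjust these results.

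Each extract represents 0.5 g of dry leaf in 2.5 mL, so the conversion factor is 5 mL/g. The injection volume does not enter the calculation, because it is the same for standards and samples. The first extract contains 50 ng and the second contains 12.5 ng.

I would report 100 ng/g dry weight for the first lettuce and 25 ng/g dry weight for the second, both uncorrected for recovery.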